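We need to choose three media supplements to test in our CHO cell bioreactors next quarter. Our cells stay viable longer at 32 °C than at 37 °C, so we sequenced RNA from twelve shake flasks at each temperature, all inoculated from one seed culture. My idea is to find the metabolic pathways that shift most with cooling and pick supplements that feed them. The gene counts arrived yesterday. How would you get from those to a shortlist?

Your shortlist depends on the pathway calls, and flasks from one seed culture can mislead the usual sample-permuting gene-set enrichment analysis (GSEA). When replicates barely differ, changed genes score higher the more reads they have. Relabeling flasks removes those extremes from the null distribution, so a pathway can win on two or three abundant enzymes, even with twelve flasks per group. Settle this before ordering anything.

1. Fit gene dispersions to the raw counts using edgeR. Expect trouble at roughly 0.01 or less and very little near 0.3.
2. Scale the libraries by median of ratios. For every expressed gene, compute SNR = (mean at 32 °C − mean at 37 °C)/(sum of the two standard deviations).
3. Order genes by average count, divide them into groups of 1,000, and boxplot SNR for each. Disregard widening below a few tens of reads. Continued fanning out signals bias, and this picture should decide intermediate dispersions.
4. If the scores fan out, give the complete signed ranking to preranked GSEA with gene-set permutation. Select classic, unweighted scoring so that an extreme gene contributes only its position. If the spread is steady and most dispersions exceed 0.1, you can permute temperature labels instead.
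5. Inspect each significant pathway's leading edge, the genes driving its score. Demote pathways supported by just a few high-count transcripts.
6. Run random gene sets of matching sizes through the same analysis. Almost none should pass a false discovery rate of 0.05.
7. Test the finalists with camera, which allows for correlation between genes. Co-regulation makes gene-set permutation overconfident, and random sets cannot expose that. It remains uncertain which permutation scheme controls errors better overall, so favor pathways that camera also supports.

Choose your three supplements from the surviving pathways. Expression changes only nominate candidates, and the bioreactor runs will show whether feeding them improves viability.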